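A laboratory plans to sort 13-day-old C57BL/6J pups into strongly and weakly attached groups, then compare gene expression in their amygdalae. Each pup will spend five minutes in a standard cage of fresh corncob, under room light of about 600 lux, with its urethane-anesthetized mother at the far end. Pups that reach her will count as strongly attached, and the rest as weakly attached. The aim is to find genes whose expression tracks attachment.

**Why might the gene list have little to do with attachment?**

Bench experience is that most such pups freeze on entirely clean bedding, for unknown reasons. The "weakly attached" group could therefore consist largely of pups immobilized by the test conditions, and no analysis of their RNA would repair that labeling.

**How should the test be set up?**

Evenly spread 30 cc of soiled bedding from the pup's home cage mixed with 100 cc of clean corncob. Match sampling location and days since cage change across litters. Between pups, clean and dry the cage and lay fresh mixture. About nine in ten normally reared pups approach on it, although its advantage rests on experience and has not been proven side by side.

**What must be known before tissue is assigned to groups?**

A pup that misses its mother may have stayed still or walked away, so immobility needs its own score. Expect few non-approachers among normally reared pups. Test on the mixture, and define the groups only after examining both approach and immobility.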